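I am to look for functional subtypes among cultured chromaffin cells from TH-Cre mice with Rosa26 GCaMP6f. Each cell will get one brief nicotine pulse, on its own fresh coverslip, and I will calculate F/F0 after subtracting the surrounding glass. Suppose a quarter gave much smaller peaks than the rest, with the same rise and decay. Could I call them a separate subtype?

Receptor desensitisation from earlier pulses is out, since each cell is stimulated only once.

However, I would be classifying specimens by an optical number to which the specimens themselves contribute. Anything else that glows or absorbs in that channel can pass for biology. Through a cleared mouse skull, for instance, running can mimic a calcium rise, possibly because less blood lies in the light path. In my dish, the extra ingredient is autofluorescence, which subtracting glass leaves in F0. It would probably flatten ratios in cells with little GCaMP while sparing their timing, and I could invent a subtype.

I could not make that claim yet. Even with Rosa26, TH-Cre produces barely fluorescent cells whose ratios are roughly sevenfold smaller, so F/F0 does not guarantee that expression cancels. I will check resting brightness and immunostain for GFP and tyrosine hydroxylase. Dim small responders would point to weak expression, whereas bright ones would suggest elevated resting calcium. Before naming a subtype, I would see whether it persists with the more uniform Sox10-Cre driver.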